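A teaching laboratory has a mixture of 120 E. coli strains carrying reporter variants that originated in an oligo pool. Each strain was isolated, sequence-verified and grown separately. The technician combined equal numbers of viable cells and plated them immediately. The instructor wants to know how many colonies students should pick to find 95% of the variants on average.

Each colony descends from one plated cell. When pooled ligation and transformation separate the measured frequencies from the colonies, abundances can shift severely, and forecasts require sequencing the plated transformants. Here the proportions were set after cloning, in viable cells, so the ordinary calculation holds.

One pick misses a given variant with probability 119/120. Independent picks multiply, so N picks miss it with probability (119/120)^N. Expected coverage is therefore 1 − (119/120)^N. Setting this to 0.95 gives N = ln(0.05)/ln(119/120), or about 360 colonies.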